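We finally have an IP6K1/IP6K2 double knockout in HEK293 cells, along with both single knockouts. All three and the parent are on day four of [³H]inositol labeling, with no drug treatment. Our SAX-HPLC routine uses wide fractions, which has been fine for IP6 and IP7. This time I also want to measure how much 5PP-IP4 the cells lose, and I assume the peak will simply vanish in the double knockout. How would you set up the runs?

Your fraction width matters most. Just ahead of 5PP-IP4 runs I(2,3,4,5,6)P5, or its mirror image I(1,2,4,5,6)P5, and that peak can grow when IP6Ks are gone. In wide fractions, its gain could conceal your loss. Make markers by giving recombinant IP6K1 either labeled IP6 and ADP, for the earlier peak, or labeled I(1,3,4,5,6)P5 and regenerated ATP, for 5PP-IP4. Narrow your fractions until you can integrate the two independently.

Be prepared for a large drop that stops above baseline, because something else appears to share the 5PP-IP4 position. Provided IP6K3, IP7 and IP8 are undetectable, that leftover signal does not by itself mean your editing failed. Call it unidentified. The single knockouts cannot define this floor, since they retain IP6K activity.

Scale each peak to its sample's lipid counts. Then take 1 − (double knockout ÷ parent) as the IP6K-dependent fraction, using at least three parallel labelings. You will underestimate it if the unknown species also grows. This behavior is known from just one pyrophosphate-rich line, so your own drop may be smaller.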